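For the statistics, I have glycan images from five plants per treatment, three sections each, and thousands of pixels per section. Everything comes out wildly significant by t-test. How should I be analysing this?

Use the plant as your replicate, so n is five per treatment. Pixels and sections from one plant aren't independent, and counting them as replicates makes almost any difference significant.

1. Outline comparable tissue regions, ideally blind to treatment, and exclude folds, holes and background.
2. Normalise consistently, for example to an internal standard or the summed glycan signal. The latter gives proportions, so one glycan rising pushes the others down.
3. Average each glycan over the region in each section, then average the three sections to get one value per plant.
4. Log-transform those values and use Welch's t-test, or ANOVA for more than two treatments.
5. Apply Benjamini-Hochberg correction across the glycans and regions tested, typically at a 5% false discovery rate.
6. Report fold changes with confidence intervals, and plot all five plants per group.

A mixed model on section means, with plant as a random effect, is better if sections are missing or you're comparing several regions per plant. Include slide or run as a blocking factor where treatments shared them. If each treatment had its own run, statistics can't separate treatment from batch, so rerun some sections together. Likewise, if treatment was applied to whole pots or trays, those are your replicates.

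Expect far fewer hits, and treat large but uncertain effects as candidates to test with more plants.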